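Whatever a reagent cannot reach tends to be recorded as missing. When whole insect glands are stained for lipid, one species' gland wall may keep dye out of the cavity while its relatives stain brightly. Every replicate suggests an evolutionary loss, yet puncturing the gland and restaining reveals the contents. Such a negative describes only the container.

**Exercise**

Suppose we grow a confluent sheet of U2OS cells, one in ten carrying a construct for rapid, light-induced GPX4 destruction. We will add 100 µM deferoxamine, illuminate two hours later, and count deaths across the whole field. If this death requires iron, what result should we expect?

**Solution**

The treatment sits in the medium while the process begins within sealed compartments, so its effect may understate the requirement. Each cell resembles a gland, with iron as the contents and deferoxamine as the excluded dye.

In HeLa cells, deferoxamine can leave triggered cells dying despite hours of pretreatment, probably for this reason. It can still protect neighbors, apparently because spread needs surface iron. If U2OS cells behave similarly, expect a partial rescue overall, easily misread as partial iron dependence. Treat that as a prediction to test, since the line is different and labs' findings conflict.

Living cells can't be cut open like fixed glands, so add a condition with membrane-permeable 2,2′-bipyridyl, 100 µM, from about 30–60 minutes before light. Confirm that unlit cells tolerate it. Map carriers beforehand and count them separately. If their death needs iron, bipyridyl should protect them even where deferoxamine doesn't.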